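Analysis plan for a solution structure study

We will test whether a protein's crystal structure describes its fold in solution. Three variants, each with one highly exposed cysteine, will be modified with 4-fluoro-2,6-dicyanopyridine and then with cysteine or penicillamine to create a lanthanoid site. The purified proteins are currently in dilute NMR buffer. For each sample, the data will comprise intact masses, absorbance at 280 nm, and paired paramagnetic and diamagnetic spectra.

Shifts from these samples report on the intended metal site only if both nitriles have condensed, and prompt double condensation requires salt as well as concentrated aminothiol. Conditions borrowed from related ligations, around 10 mM overnight, can be expected to leave both nitriles intact without salt and one intact with it. We will therefore establish conversion before interpreting any spectrum.

1. Each variant will be reduced, freed of reductant and held overnight at 50 µM with 250 µM 4-fluoro-2,6-dicyanopyridine, at pH 7.5 and 25 °C.
2. Surplus reagent will be removed by exchange into 50 mM Tris-HCl, pH 7.5, with 300 mM NaCl. NMR buffer will not be used at this stage.
3. Condensation will run for 30 minutes at 25 °C in **0.5 M aminothiol and 300 mM NaCl**, with 50 µM protein, 50 mM Tris-HCl and 10 mM TCEP, adjusted to pH 7.5.
4. The number of additions will be calculated as n = (mass gain over untagged protein − 127 Da)/m, where m is 104 Da for cysteine and 132 Da for penicillamine. Acceptance requires n = 2.
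5. For any failing sample, we will audit salt and aminothiol concentrations before considering oxidation or a longer incubation. Evidence for the salt effect is qualitative and limited to one small protein. Any variant needing gentler treatment will therefore get its own time courses at several concentrations of each component.
6. Accepted samples will pass into low-salt NMR buffer. Concentration will be calculated as absorbance/[path length × (protein coefficient + tag coefficient)], using 6850 M⁻¹ cm⁻¹ for cysteine tags and 5400 for penicillamine tags. Omitting that term would lead us to overdose the metal.
7. Metal will be titrated to approximately 0.6 ions per tag to limit broadening and precipitation.
8. Paramagnetic minus diamagnetic shifts will be fitted to the crystal coordinates, with a separate tensor for each combination of site, aminothiol and metal.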